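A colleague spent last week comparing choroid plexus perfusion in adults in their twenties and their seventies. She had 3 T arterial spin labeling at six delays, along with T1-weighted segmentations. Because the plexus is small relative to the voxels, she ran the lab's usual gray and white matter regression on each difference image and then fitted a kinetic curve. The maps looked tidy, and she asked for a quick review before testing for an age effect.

The regression needs rerunning with cerebrospinal fluid (CSF) as a third column. Her model assumes that ventricular fluid carries no label, but labeled water enters it and survives, since its T1 is about 4.3 s. Even ordinary timings can leave plexus signal around 30% too high, against around 10% for cortex. Older people's larger ventricles could turn this into an apparent age effect.

She should first confirm that the plexus is segmented as gray matter, then fit and subtract the arterial component. For every delay, she should regress the difference values in each 5×5 patch on the gray matter, white matter and CSF fractions, without an intercept. The gray matter coefficients, taken from a region spanning the plexus and adjoining fluid, go into the Buxton fit.

She should resist presenting the CSF coefficient as blood–CSF exchange, because arterial signal remains in it after subtraction.

Those percentages are approximate gaps between methods, with no human ground truth behind them. Plotting the gap by delay for each age group will show how much it matters here.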